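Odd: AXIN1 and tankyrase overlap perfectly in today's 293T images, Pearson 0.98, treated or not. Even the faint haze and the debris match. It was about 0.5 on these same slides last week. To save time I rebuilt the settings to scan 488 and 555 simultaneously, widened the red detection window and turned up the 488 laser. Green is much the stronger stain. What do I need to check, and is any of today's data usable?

This is almost certainly green bleeding into the red channel. Simultaneous scanning lets the red detector collect the green dye's emission tail, and the wider window and stronger laser both increase it. You've essentially recorded the green image twice, haze and debris included.

To confirm, keep today's settings and switch off the 555 laser. If the red image persists, that's your answer. Then reload last week's settings from a saved image, or scan sequentially with windows around 500 to 540 nm and 570 to 620 nm. Make sure the 488 is off during the red scan and nothing saturates. Switching by line keeps this reasonably quick. A green-only slide should then show just background in red, and it's worth checking a red-only slide too.

Don't use today's red intensities or any colocalization values. Unmixing is possible with single-stain controls at identical settings, but it's unreliable when the leak swamps the real signal. The green channel is probably fine for puncta counts and shape if unsaturated, though its intensities aren't comparable with last week's.

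The slides themselves should be fine, so reimage them, choosing fresh fields in case the stronger laser bleached today's. If the remaining overlap sits mainly in one large perinuclear body per cell, co-stain a parallel coverslip for E1B-55k and score positive bodies separately. This adenoviral protein in 293T can gather AXIN1 and tankyrase into aggregates that mimic destruction complexes, though not every culture shows them.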